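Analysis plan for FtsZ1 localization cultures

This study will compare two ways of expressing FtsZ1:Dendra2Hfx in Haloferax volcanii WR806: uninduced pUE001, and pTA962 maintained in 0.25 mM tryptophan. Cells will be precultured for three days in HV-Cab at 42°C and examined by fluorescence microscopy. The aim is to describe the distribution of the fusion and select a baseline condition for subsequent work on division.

The main comparison will pair focus brightness with the proportion of cells containing foci. Proportion alone cannot separate these conditions, since it is similarly high in both at stationary phase. Uninduced pUE001 cells carry several small foci, whereas pTA962 cells typically carry one large focus about ten times brighter.

All images will share acquisition settings that capture dim foci and leave bright ones unsaturated. Supplemented cells without plasmid will define background. We will also report focus size and number per cell, and will classify normal rings separately.

Cultures will be imaged at 0, 12 and 18 hours after dilution into matching medium, because persistence differs too. The pUE001 foci resolve by 12 hours, while approximately half of induced pTA962 cells remain positive at 18. Since plasmid and induction vary together, we will not attribute the difference to either alone.

The pUE001 medium will contain 0.45 mM uracil, 0.16 mM thymidine and no tryptophan, starting with the preculture. Accepting fainter rings in return for clearance, we will use this culture, regrown for 12 to 18 hours, as the baseline.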